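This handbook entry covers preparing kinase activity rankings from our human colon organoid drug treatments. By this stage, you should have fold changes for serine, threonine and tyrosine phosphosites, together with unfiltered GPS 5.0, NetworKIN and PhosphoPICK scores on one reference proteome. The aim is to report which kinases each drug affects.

Different kinases can share their highest-scoring sites, so stricter filtering sometimes merges their substrate sets. Expect this for GPS tyrosine kinases between 15% and 4% false-positive rates.

1. Keep known phosphosites and split them by predictor and kinase class, because stringency labels are not comparable.
2. At low, medium and high stringency, count kinases whose intersection over union with another reaches about 0.5. Enrichment will struggle to separate these.
3. Draw those pairs as a network to distinguish ordinary paralog similarity from links between distant families.
4. Bin sites by how many databases list them. Compare high-stringency kinase counts between neighbouring bins with Kolmogorov-Smirnov tests. Rising counts suggest study bias, a possible but unproven cause of the merging.
5. Select the least overlap with acceptable coverage, since this decision shapes the ranking. Start low for GPS tyrosine, medium or high for PhosphoPICK tyrosine, and high otherwise. Watch for lost phosphotyrosines with strict NetworKIN settings.
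6. Report strongly overlapping kinases together because they share evidence. Validate important hits, since separation does not establish accuracy.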